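An exon-array analyst would naturally assume that subtracting a gene's overall change from one segment's change leaves only splicing. Yet I read that using IterPLIER for genes and PLIER for segments overstates the gene term, probably through selection of bright probes. Segments in declining genes then look preferentially retained.

Urine chemists similarly trust division by osmolality, the total solute concentration, to cancel dilution. But background signals do not dilute, so a drink of water turns them into apparent increases. Both methods fail when the measurement and its comparator stop moving in proportion.

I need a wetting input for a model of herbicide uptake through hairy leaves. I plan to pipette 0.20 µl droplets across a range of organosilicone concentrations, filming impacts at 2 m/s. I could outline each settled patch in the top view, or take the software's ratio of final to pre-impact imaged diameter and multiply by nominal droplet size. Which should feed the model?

The second route assumes that imaged size keeps step with liquid content. That size is my gene term, or my osmolality, and it can drift upward with concentration because pipetted surfactant droplets more often include air. The ratio can then decline as the patch grows. Multiplying by nominal size preserves the error, so my model would understate contact for the richest mixtures.

I will outline the patches at a common time and enter those areas, all at equal liquid volume. Where the model needs a starting diameter, I will supply (6V/π)^(1/3), or 0.726 mm. If I ever have to recover a footprint from a stored ratio, I must multiply by that particular droplet's imaged diameter.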